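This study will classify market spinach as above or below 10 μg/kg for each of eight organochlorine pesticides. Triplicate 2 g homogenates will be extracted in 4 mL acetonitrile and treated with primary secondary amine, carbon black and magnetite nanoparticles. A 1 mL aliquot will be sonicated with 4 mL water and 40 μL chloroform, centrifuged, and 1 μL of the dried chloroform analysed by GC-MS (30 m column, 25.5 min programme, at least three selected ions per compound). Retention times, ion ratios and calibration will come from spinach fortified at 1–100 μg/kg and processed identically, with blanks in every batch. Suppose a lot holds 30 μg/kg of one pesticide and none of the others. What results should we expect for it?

At 30 μg/kg, a 2 g portion contains 60 ng of pesticide, so the 1 mL aliquot carries at most about 15 ng. Organochlorines partition strongly from aqueous acetonitrile into chloroform. A droplet of a few tens of microlitres would therefore deliver roughly a few hundred picograms per injection, ample for selected-ion GC-MS.

One possible loss is adsorption on carbon black, which retains planar compounds such as hexachlorobenzene. However, the calibrants are fortified spinach taken through the same cleanup, so proportional losses are built into the calibration. A false negative would require recovery from the sample to be less than a third of that from the standards, which is unlikely with the same matrix and sorbent amounts.

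The small chloroform volume also deserves a check, since roughly half or more of the 40 μL may dissolve in the aqueous mixture. Acetonitrile partitions into the organic phase and adds to its volume, however, so a small recoverable droplet is expected. Only 1 μL is needed, and the standards undergo the same volume change.

A false positive could arise if the pesticide were DDT and some broke down in the inlet to DDD or DDE, assuming those are also targets. About a third would have to convert to put either above 10 μg/kg. That is well beyond the breakdown in a maintained inlet, and would also distort the standards' responses. Retention times, ion ratios and blanks guard against unrelated interferences.

The lot should therefore be classified correctly. The pesticide present should read near 30 μg/kg in the triplicates, roughly 24–36 μg/kg allowing for ordinary analytical error, with matching retention time and ion ratios. The other seven should be undetected or at trace levels, and classified as below 10 μg/kg.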